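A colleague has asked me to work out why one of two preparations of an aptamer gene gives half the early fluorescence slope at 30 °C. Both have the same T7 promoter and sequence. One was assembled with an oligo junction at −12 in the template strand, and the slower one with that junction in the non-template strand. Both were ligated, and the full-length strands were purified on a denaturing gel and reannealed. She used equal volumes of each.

Measuring how much duplex each stock contains comes first. Strand choice would matter if a nick remained at −12, since a non-template nick roughly halves the rate while a template nick has little effect. These strands were ligated and recovered at full length, however, so both promoters are intact and the old junctions cannot explain the gap. I'll troubleshoot as usual by quantifying the DNA, checking annealing on a native gel, and comparing early slopes again at equal duplex concentrations in one master mix. No redesign is called for.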